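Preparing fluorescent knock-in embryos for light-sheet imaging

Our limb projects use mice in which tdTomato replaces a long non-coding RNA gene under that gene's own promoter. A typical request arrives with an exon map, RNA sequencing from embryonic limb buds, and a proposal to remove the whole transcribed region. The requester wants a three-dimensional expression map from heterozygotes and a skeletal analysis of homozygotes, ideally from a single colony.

1. Keep exon 1 and the first intron in the imaging allele, and replace from exon 2 onward. A whole-gene replacement can abolish function and still report nothing from an intact promoter. With lacZ at Hotair, both the near-complete and the exon 2 replacement transform tail vertebrae, but only the latter shows where the RNA is made. Missing regulatory or splicing elements are an untested explanation, and a fluorescent protein would not restore them.

2. Build the fuller deletion too if you need a secure null, and compare phenotypes. The RNA retained in the imaging allele could remain functional. If a neighboring gene may share the promoter, favor the exon 2 design to limit disturbance.

3. Give tdTomato its own start codon and Kozak consensus, because the host RNA cannot be relied on to start translation.

4. Map the breakpoints of any imported line, and trace each published image to its allele. One paper may contain several. Expect little signal from a design matching a failed reporter, and regard an untested design as unvalidated.

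5. Image about five heterozygotes near E12.5 before planning figures. Include wild-type littermates to reveal autofluorescence and a proven tdTomato line to test the preparation and optics. Allow "no specific signal" as a result, so that nobody scores background as expression.

6. Examine endogenous RNA in wild types of the same stage. If it is present and the positive control is bright, dark heterozygotes implicate the allele. Map by in situ hybridization or a working exon 2 reporter, and reserve the full deletion for skeletons. If the RNA is absent too, try other ages or inducing conditions.

7. Leave validated exon 1 reporters as they are. Such designs often work, and the precaution in step 1 rests on one locus, which gives no general failure rate.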